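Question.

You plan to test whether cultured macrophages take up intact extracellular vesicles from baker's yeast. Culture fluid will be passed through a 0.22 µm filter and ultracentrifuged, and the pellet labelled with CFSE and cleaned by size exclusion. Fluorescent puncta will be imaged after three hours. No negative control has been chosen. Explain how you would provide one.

Model answer. Whole yeast cells being engulfed is the obvious concern, but the filter excludes them. The harder matter is that the customary control destroys the specimen and presumes the signal goes too. Features that are enclosed or tightly held often persist through such handling. In splicing experiments, a protein complex clamped around RNA withstands the detergent Empigen, and still retrieves that RNA when looser partners have washed away.

Here the customary destroyer is Triton, and any sizeable protein-bearing survivor could take up CFSE and elute with vesicles. Subtracting that signal as background could erase real uptake.

With tumour vesicles, five minutes in 1% Triton before labelling can leave cellular fluorescence essentially undiminished, even when dye-only and medium-only controls are low. The cause is unknown, and yeast preparations need their own test. I would include those two controls and a Triton arm, piloting larger detergent volumes and longer treatments. I would compare treated and untreated eluates by particle counting, fluorescence and electron microscopy, looking for surviving bilayers or aggregates. I would dose equal volumes from equal starting material, with a dilution series to show that a loss is detectable. The Triton arm would qualify as a blank only if its labelled particles had been destroyed and removed.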